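Dark Purkinje cells are easily misread as uninfected. In two-virus labeling, however, a driver dilution that switches on fluorescence in hippocampal neurons can leave these cerebellar cells unlit despite infection, probably because their threshold for activation is higher.

Similarly, a feeding rat may ignore every filament pressed against its chin if the set was chosen for paws. Stiffer filaments can bring out the flinch, so the sensation was there. Both tests stop short of what their new target requires.

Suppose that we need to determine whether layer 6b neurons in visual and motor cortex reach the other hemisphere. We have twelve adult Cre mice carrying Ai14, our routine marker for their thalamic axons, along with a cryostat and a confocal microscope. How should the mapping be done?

Here too, a tool established on a prominent target could leave a slighter one undetected. Thalamic axons are our hippocampus or paw, and label strength is our dose. Ai14 can show them while missing callosal fibers altogether, probably thin or scattered ones, so a clear thalamus cannot justify "no crossed projection". Brightness is only part of the remedy, since labeling both hemispheres also disguises incoming branches as local.

1. Inject AAV2-CAG-Flex-ArchT-GFP unilaterally, starting at 200 nL and including large injections for each area.
2. Allow three to four weeks.
3. Confirm that green somata are reporter-positive and confined to the injected layer 6b.
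4. Image the callosum and opposite cortex serially, since visual injections can label branches without an identifiable crossing.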